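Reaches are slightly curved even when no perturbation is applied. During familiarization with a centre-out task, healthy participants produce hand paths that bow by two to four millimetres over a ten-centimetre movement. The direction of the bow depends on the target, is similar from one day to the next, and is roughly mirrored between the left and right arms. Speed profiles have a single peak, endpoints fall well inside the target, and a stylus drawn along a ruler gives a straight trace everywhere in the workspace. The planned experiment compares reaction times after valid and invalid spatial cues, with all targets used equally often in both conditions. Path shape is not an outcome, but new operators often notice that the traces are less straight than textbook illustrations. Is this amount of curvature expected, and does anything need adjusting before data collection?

Yes, this is expected, and nothing needs adjusting. A bow of 2 to 4% of movement length is ordinary for healthy reaching. Stable, direction-dependent curvature that mirrors between arms fits normal limb mechanics, and your ruler test shows that the equipment isn't distorting the paths.

It won't bias the cueing comparison, because reaction time is measured at movement onset and targets are balanced across conditions. Use the same onset criterion throughout and go ahead with collection.

Put a few typical traces in the operator notes so that newcomers know what normal looks like. Ask them not to coach participants to move straighter, since that extra accuracy demand could lengthen reaction times.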